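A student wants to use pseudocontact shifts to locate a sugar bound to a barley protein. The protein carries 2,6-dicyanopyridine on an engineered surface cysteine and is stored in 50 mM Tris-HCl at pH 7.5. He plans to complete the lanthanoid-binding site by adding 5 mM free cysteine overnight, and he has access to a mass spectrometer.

1. Will his incubation finish the site?

It is unlikely to. This condensation is salt-dependent and much slower than related cyanopyridine ligations, so he should expect mostly unreacted nitriles.

2. Would adding salt be enough?

It probably would not, because below 100 mM cysteine the reaction usually stops after one nitrile.

3. What should he do instead?

He should combine 0.5 M cysteine with 300 mM NaCl and 10 mM TCEP, incubating the conjugate for 30 minutes at pH 7.5 and 25 °C. A further gain of 208 Da confirms that both nitriles have reacted.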